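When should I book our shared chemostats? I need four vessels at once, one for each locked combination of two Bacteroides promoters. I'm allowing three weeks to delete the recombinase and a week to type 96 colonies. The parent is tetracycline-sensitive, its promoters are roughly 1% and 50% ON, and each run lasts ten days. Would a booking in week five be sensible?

I wouldn't commit yet, because your date depends on catching a rare state in a fixed number of tries. Shutting off a switch gives you a snapshot of the population, with its minorities as small as ever. Assuming independence, each combination with your first promoter ON makes up 0.5%. Even 96 unrelated deletants would usually miss a given one, and siblings may do worse. Week five would probably arrive with only one or two strains ready.

Since the deletants will largely match the culture's dominant orientations, stop screening at the first confirmed one. Spend the time introducing a replicating plasmid that expresses the recombinase, which you can clone while making the deletion. For reasons still unsettled, this can even out the orientations enough to recover the rare combinations. Once PCR shows both forms of each promoter well represented, passage several cultures without selection, patch for plasmid loss, and type the cured clones. Curing time varies and must be found locally, so book when all four combinations test plasmid-free and stay fixed after passage.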